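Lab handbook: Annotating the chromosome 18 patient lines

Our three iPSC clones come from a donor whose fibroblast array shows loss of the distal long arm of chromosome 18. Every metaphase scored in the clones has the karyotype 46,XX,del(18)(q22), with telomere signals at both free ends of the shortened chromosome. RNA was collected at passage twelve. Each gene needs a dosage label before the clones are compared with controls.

1. Check the chromosome's shape, because it determines whether donor coordinates carry over. Rings can shed or gain segments in iPSCs while still appearing in every metaphase, so they need an array from the harvest studied. This chromosome has two capped ends and lacks that source of instability.
2. Use the fibroblast breakpoints, since an ordinary linear deletion is normally inherited unchanged. Label genes inside it as one-copy and the rest of chromosome 18 as two-copy.
3. Proceed with the comparison under routine quality control, which any cultured line needs.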